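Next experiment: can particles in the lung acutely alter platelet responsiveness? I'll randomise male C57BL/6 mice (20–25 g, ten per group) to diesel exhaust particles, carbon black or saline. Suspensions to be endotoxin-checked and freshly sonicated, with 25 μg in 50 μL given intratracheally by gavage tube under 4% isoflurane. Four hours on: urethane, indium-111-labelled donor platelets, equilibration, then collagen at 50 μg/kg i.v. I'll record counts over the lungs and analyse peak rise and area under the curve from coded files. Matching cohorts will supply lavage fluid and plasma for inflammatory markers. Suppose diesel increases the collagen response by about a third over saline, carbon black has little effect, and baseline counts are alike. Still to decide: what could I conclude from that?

Similar baseline counts argue against unequal platelet delivery or pre-existing lung trapping, while saline controls share the anaesthesia and fluid load. Could a bolus miss the deep lung? Fifty microlitres is enough to carry particles into the distal airways and alveoli of a mouse, although more patchily than inhalation. That would matter for estimating an equivalent airborne dose, but I am asking whether particles in the lung can alter the response at all, and poor delivery would tend to hide an effect.

The donor platelets were not in the mice at dosing, so the enhancement reflects the environment of the exposed recipient. Lavage and plasma markers will show whether inflammation accompanies it. If diesel also exceeds carbon black in a direct comparison, that points to its adsorbed chemicals or surface properties over carbon particle load alone.

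Provided the difference is clear against between-mouse variation, I can conclude that 25 μg of diesel exhaust particles in the lung enhances collagen-induced platelet aggregation in vivo by about a third at four hours, while the same mass of carbon black has little effect.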